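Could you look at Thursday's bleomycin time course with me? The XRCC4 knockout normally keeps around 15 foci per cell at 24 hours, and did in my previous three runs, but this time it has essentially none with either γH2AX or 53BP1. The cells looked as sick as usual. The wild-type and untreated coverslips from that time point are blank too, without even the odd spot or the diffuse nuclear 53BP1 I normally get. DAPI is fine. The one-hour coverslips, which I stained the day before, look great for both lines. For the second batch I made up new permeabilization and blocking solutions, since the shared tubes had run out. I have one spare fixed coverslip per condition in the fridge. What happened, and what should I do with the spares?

The second staining almost certainly failed, and my best bet is that the new permeabilization solution had little or no Triton. Even fully repaired cells should show diffuse nuclear 53BP1. DAPI gets into fixed cells without detergent, whereas antibodies need it to reach the nucleus. Your knockout's foci are probably still there.

The next possibility is an antibody slip that day, such as omitted primaries or the wrong secondaries. The new block is less likely, unless it contains serum from a primary's host species, which would soak up the secondary.

Keep the spares in PBS at 4°C for now and test on the blank coverslips. Soak two off their slides in PBS, ideally including the treated knockout. Permeabilize one for 10 minutes in freshly made 0.5% Triton X-100 in PBS, leave the other in PBS, then stain both with fresh 3% BSA block and the antibody stocks that worked at one hour. If only the repermeabilized one lights up, it was the detergent. If both do, it was the block or antibody mix. Reimage a good one-hour slide in the same session to rule out the microscope settings.

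Once you have signal, stain all the spares with those same solutions and use them for your counts, since restained coverslips can have higher background. Check that the untreated cells show nuclear 53BP1 before scoring anything.

If both test coverslips stay blank, stain just the untreated wild-type spare alongside some freshly fixed cells. Signal in only the fresh cells points to the 24-hour fixation, which means repeating that time point with new fixative. No signal in either means you need new antibody aliquots, while signal in both means you can go ahead with the remaining spares.

When you remake the Triton, dilute it from a fully dissolved 10% stock. Neat Triton clings inside the tip or sits as a blob at the bottom of the tube, so it's easy to end up with almost plain PBS.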